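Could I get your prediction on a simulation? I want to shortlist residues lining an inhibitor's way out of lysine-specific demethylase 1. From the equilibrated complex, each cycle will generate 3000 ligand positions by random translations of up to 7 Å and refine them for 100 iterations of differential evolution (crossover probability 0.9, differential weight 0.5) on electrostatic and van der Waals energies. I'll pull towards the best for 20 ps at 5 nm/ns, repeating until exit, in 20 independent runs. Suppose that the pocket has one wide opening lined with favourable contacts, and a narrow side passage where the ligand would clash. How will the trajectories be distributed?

The search chooses each pulling direction by interaction energy, so I'd start with how the two routes score. Positions towards the wide opening make favourable contacts, while positions in the side passage overlap protein atoms and meet steep van der Waals repulsion. Selection will strongly favour the former.

Could the search be too sparse or too short, so that the direction is really set by chance? A sphere of radius 7 Å holds roughly 1400 Å³, so 3000 positions give about one candidate per 0.5 Å³, or a spacing near 0.8 Å. A wide opening will be sampled many times over before refinement even begins, and 100 iterations are ample for a search over three translational coordinates. Nor do you need the exact minimum, only a preference for a broad favourable region over a clashing one. Each pull advances the spring by just 1 Å before the search repeats, so an occasional poor choice is soon corrected. Convergence isn't going to decide this result.

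The independent runs will differ in how long the ligand lingers at favourable spots and which wall it brushes, giving a bundle of related paths. I'd expect all or nearly all 20 to leave through the wide opening, most likely with none using the side passage, and the residues contacted repeatedly along that bundle will be your shortlist.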